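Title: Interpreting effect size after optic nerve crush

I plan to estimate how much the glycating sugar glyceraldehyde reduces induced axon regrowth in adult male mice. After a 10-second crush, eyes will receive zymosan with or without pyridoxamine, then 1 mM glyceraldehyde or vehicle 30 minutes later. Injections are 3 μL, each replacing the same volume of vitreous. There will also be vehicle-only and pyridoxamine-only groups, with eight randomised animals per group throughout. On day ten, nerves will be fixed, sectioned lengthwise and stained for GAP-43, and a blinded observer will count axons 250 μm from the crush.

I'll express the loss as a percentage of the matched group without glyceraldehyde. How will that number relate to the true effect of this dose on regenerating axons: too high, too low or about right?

The amounts set the scale. A mouse vitreous holds roughly 5 μL, so 3 μL of 1 mM glyceraldehyde delivers 3 nmol and initially gives about 0.6 mM. Such a small molecule probably clears within hours, whereas regrowth takes days. The treatment is therefore a pulse acting through lasting adducts or injury, but that brevity is part of the true effect of this dose.

The second exchange could remove up to roughly 60% of the zymosan and pyridoxamine given 30 minutes earlier. This would exaggerate inhibition if only glyceraldehyde eyes underwent it. However, matched controls receive a vehicle exchange and lose the same share, so it weakens the stimulus and adds scatter without favouring either group.

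Zymosan inflammation might itself generate glycation products and aggregate tubulin. That background is also present in both groups, and would distort the comparison only if it nearly saturated the targets or greatly changed the fate of added glyceraldehyde. Saturation is implausible in neurons that zymosan is driving to regrow. Inflammatory cells also accumulate over many hours to days, by which time most free glyceraldehyde should be gone.

Finally, some axons reach 250 μm without stimulation. If these made up roughly 10% of the count and were wholly insensitive, a true 50% loss of induced growth would read as 45%. This is small beside normal variation between animals, and spontaneous sprouts are probably sensitive too. The vehicle-only group shows the size of this baseline.

The percentage should be about right as the effect of a single 3 nmol dose on the number of regenerating axons reaching 250 μm by day ten. Each glyceraldehyde group should be compared with its own zymosan control, with or without pyridoxamine, as planned.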